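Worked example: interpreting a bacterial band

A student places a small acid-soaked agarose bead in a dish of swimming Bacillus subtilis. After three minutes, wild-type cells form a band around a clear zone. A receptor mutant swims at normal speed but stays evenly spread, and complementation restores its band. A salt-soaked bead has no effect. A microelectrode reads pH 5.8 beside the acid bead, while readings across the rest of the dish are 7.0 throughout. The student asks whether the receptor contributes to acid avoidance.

The reading that decides this case is the steady pH of 7.0 away from the bead. Band assays become ambiguous when the added acid lowers the pH of the whole chamber. A mutant may then fail to band because of how it behaves in acidified medium, even though it can follow a gradient. Under those conditions, one must film the first seconds of escape from a tiny source instead.

Here the acid remains local and the background is unchanged, so the ordinary band comparison is appropriate. Repeat it with independent cultures, matching cell density, bead size and scoring time. Measure the clear zone and the band's intensity relative to distant cells, and compare wild type, mutant and complemented strain.

Normal swimming speed argues against a motility defect, the salt bead addresses ionic effects, and complementation links the defect to the deleted gene. If the pattern repeats, the student should conclude that the receptor is required for avoiding this acid gradient under these conditions. Whether the protein itself detects protons is a separate question.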